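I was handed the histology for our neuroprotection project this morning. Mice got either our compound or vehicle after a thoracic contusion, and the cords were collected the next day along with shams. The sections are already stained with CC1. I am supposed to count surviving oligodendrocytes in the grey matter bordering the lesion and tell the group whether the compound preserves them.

Normally I would count every CC1-positive cell, but a day after contusion, nearby grey matter neurons can label too. Apparent oligodendrocyte rescue might just mean more labelled neurons. Tidy shams and injured white matter cannot reassure me, since CC1 still works in both. I need to restain, count only cells with CC1 and nuclear SOX10, and compare treatments per animal, keeping white matter separate. Evidence for this labelling is thin, so I will check CC1 and NeuN overlap myself. Until then, these cells remain unidentified and may be neurons.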